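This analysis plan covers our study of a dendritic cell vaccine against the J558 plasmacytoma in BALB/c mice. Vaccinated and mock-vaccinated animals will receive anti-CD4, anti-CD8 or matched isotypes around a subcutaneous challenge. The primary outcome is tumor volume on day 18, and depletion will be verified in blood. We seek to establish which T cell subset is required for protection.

Eligibility of each antibody will be settled before enrollment. Plasma cell tumors can express T cell markers, so an antibody might shrink the tumor and hide a real loss of immunity. Isotypes and blood counts cannot exclude this. The precedent, CD4 on MOPC315, is poorly documented, so we will examine our own line.

Challenge stock and tumors from untreated mice will be stained with both depleting clones after Fc blocking. Dead cells and host lymphocytes will be excluded, with isotype and splenocyte controls alongside.

For any target detected, cell transfer will replace depletion, following a validation pilot. Naive mice will receive negatively selected T cells from vaccinated or mock donors, with or without that subset, before challenge. Earlier dosing will not substitute, because antibody persists.

For absent targets, we will calculate P = mean log volume (mock) − mean log volume (vaccinated), and report P(isotype) − P(depleted). Depleted mock animals must have readily measurable tumors. If these grow more slowly than isotype-treated mock tumors, we will investigate in hosts lacking T cells. Wherever direct action remains possible, preserved or improved protection will be recorded as "role undetermined."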